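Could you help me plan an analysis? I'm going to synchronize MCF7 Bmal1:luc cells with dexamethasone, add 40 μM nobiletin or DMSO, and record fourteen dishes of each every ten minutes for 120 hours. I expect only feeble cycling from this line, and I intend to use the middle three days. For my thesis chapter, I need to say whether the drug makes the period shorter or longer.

Build the analysis around whether different estimators agree. In your reporter line at 50 μM, nobiletin can appear to shorten the period by troughs and rising crossings yet lengthen it by falling crossings, while a cosine fit detects nothing. That is known for one dose and de-trending method, but your design is close enough that you should be ready for it.

Begin with rhythmicity. Take an exponential trend out of each raw recording and use an FFT-based test at p < 0.05. State what share of dishes passes in each group, including DMSO.

For periods, work from the raw recordings again. Subtract a 24-hour moving average, smooth across 3 hours, and keep hours 24 to 96. Fit a damped cosine to each dish, then calculate its mean peak-to-peak, trough-to-trough, rising mean-crossing and falling mean-crossing intervals. Test nobiletin minus DMSO for each estimator using 10,000 label permutations. Apply Bonferroni correction, which for five tests means requiring an unadjusted p below 0.01. Tabulate all five differences and don't pool them.

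Should significant effects point both ways, redo the comparison on the dishes that passed the rhythm test. Watch the signs and sizes, because significance may vanish simply from having fewer dishes. If the directions line up, include both versions and describe any effect as tentative. Otherwise, try Per2:luc, or extend the analysis if cycling continues. Don't infer a cause from either outcome, since the filter may drop dishes whose waveform changes and keep noisy ones.

This plan can reveal a conflict, though it isn't proven to improve period accuracy. In the chapter, give a direction when both groups cycle reliably and several estimators significantly agree without significant opposition. Write "tentative" for just one, and "no detected change" for none. If the opposition stays, or either group's rhythm is unreliable, write that the period effect is unresolved and leave the direction unclaimed.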